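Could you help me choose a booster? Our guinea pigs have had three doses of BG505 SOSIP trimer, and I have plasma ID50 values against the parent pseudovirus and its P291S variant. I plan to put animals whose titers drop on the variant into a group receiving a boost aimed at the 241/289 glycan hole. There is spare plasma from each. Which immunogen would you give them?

Hold off on choosing, because P291S also blocks C3/V4 antibodies and you could boost the wrong site. Titrate each plasma against parent, separate S241N, P291S and T465N knock-ins, and mutants at 339, 392, 357–360 and 396. Flag titers below half the parent's.

S241N loss with C3/V4 mutants tolerated supports the hole, pending a footprint excluding fusion-peptide antibodies. Loss at 357–360 or 396 means only "C3-region." Additional 339/392 glycan dependence, with S241N tolerated, favors C3/V4. Additional T465N loss, with both other knock-ins tolerated, favors C3/465, though T465N's ability to distinguish them is unproven.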